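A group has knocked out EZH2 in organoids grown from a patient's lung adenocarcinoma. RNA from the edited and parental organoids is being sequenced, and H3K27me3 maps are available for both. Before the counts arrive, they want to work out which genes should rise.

Most people would nominate Hox genes, the classic Polycomb targets. But direct derepression requires a promoter to lose H3K27me3, and that loss is uneven. In mouse lung adenocarcinoma, Ezh2 deletion raises Hox expression in monolayers, whereas tumoroids keep those promoters marked and silent. Lineage genes that lose the mark, such as Foxp2, respond instead.

It follows that predictions must come from the same culture format. Shortlist genes whose organoid peaks vanish or fall at least twofold, and expect still-marked Hox genes to stay off. Human tissue may differ, so check absolute Hox counts.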